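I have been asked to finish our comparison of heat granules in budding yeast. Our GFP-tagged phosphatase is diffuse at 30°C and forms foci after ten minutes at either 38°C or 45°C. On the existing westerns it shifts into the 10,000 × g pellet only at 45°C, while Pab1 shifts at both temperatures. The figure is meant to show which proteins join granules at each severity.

Before I label this protein specific to severe heat, I need to explain those 38°C foci. A native pellet holds only what survived lysis, so a weaker association could look like no recruitment. Pab1 cannot reassure me, because it can stay bound while other proteins wash off.

I will split every culture, including the 30°C control, the moment heating ends. One half gets harvested directly. The other gets 1% formaldehyde for an hour in ice water, then 0.1 M glycine and a wash, all before lysis. I will bead-beat both cold, clear at 2,000 × g and pellet at 10,000 × g, for ten minutes each. Twenty minutes at 95°C in sample buffer should reverse the crosslinks.

The number I need is the pellet-to-supernatant ratio relative to identically processed unstressed cells. Pyk1 must stay soluble, or I may just be trapping cytosol. Enrichment at 38°C only after fixation would suggest labile recruitment, though naming the granule will take colocalization. The evidence for this rescue is thin, so I will replicate it and check it against foci counts.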